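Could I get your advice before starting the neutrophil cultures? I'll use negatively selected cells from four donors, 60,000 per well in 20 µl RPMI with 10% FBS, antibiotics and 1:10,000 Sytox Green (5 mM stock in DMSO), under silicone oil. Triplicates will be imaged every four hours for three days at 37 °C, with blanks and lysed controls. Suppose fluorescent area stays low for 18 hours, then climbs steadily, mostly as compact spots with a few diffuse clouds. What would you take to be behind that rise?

I'd take that rise to be mostly ordinary neutrophil ageing, with cells undergoing spontaneous apoptosis and later losing membrane integrity. A small minority are probably releasing extracellular DNA.

The timing fits well. Cultured neutrophils commonly enter apoptosis during the first day, but their membranes exclude Sytox for a while longer. With no macrophages to clear them, they eventually become leaky, and the dye lights up their condensed nuclei. That gives you a quiet opening period followed by accumulating compact spots. The diffuse clouds represent decondensed, spread DNA, compatible with NET release, although shape alone can't establish the mechanism.

Could three days in the dye be driving the death? Your dilution gives 0.5 µM Sytox and 0.01% DMSO. That is a usual live-imaging dye concentration and a negligible amount of solvent. To cause the rise, the dye would have to injure intact cells, yet it is largely kept out until their membranes have already failed. Imaging every four hours also adds little light exposure, and an 18-hour lag is what you'd expect from untreated neutrophils anyway. I wouldn't change the staining.

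Go ahead as planned, and score compact spots and clouds separately by size and intensity, because one cloud can contribute as much area as many nuclei. Subtract the blanks, express spot counts relative to the lysed controls to estimate the fraction of permeable cells, and average the triplicates within each of your four donors.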